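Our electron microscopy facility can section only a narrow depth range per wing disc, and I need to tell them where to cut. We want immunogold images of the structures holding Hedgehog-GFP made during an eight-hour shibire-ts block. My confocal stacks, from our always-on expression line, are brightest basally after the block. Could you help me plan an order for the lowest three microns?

Hold the order until you have mapped newly induced protein. Your line had a gradient before the block, so its basal brightness may come from older protein or greater dose. Hedgehog induced as the block begins forms puncta weighted towards the apical side, without basal buildup. You could pay for sections that miss most of your target.

1. Add Gal80ts, with wild-type Dynamin and a marker in the source. Raise larvae at 18°C, then give them eight hours at 32°C.
2. Fix quickly, alongside uninduced, unblocked and always-on discs.
3. Take confocal slices every 0.5 µm through the whole tissue and lumen. Threshold against uninduced discs and distinguish any peripodial expression.
4. Check with phalloidin that nearly all puncta touch cell surfaces. If basal membranes are continuously labelled, look for leakage at 18°C.
5. Choose cutting depths from XZ views, and submit discs prepared the same way.

Budget mainly for apical and subapical sections within about 8 µm of the source, with some deeper ones for comparison. The apical preference is only qualitative, so let your stacks decide. Empty basal sections would not exclude basal transport, since fixation can destroy fine protrusions.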